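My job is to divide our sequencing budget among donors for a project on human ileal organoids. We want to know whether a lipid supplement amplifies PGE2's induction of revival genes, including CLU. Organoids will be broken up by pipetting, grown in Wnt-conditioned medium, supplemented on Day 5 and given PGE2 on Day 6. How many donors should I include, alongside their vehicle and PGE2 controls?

Every library would come from a culture that has had days to recover. When a response requires two inputs, comfortable conditions can remove one and make the other seem ineffective. Syrian hamsters with plenty to eat take months to hibernate in the cold, because the trigger of food shortage is missing.

For us, the second input could be YAP activity left over from pipetting. If the supplement only extends that, I could spend the whole budget showing no effect in donor after donor.

In mouse small intestinal organoids, this activity lasts roughly 72 hours. Melatonin, which probably sustains it, boosts PGE2 after Day 1 addition but not Day 3 addition. PGE2 alone still works late, so that control offers no protection.

I can't assume human cultures keep the same clock. I'll stain untreated organoids for nuclear YAP daily through Day 5, then compare dosing before any fall with our Day 5 dosing. With equal exposures and age-matched controls, CLU qPCR should show whether timing matters. I'll choose donor numbers from the variation on the schedule we adopt.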